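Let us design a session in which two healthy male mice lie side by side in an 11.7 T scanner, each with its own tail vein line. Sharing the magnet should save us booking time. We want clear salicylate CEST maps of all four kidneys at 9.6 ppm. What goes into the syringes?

Most people would draw up sodium salicylate, since it carries the signal, and they would forfeit about two thirds of the available contrast. Aspirin shows nothing until the body deacetylates it, yet aspirin DL-lysine enhances these kidneys about three times as strongly when either is given as 100 µL of 300 mM. It costs no extra magnet time, because both peak at 30–40 minutes.

Watch each mouse for toxicity, as we can't yet call so large a dose safe. Take your baselines, then give both animals that dose of aspirin DL-lysine.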